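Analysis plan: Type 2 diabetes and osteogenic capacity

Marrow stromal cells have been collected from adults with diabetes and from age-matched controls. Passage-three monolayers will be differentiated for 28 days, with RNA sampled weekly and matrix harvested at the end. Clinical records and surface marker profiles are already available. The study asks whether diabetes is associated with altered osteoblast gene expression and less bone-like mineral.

All cultures in the main comparison will receive 3 mM added sodium phosphate, pH 7.4, and no β-glycerophosphate. The latter yields phosphate at a rate that depends on donor and differentiation stage, with a fall at each medium change. As osteoblast markers respond to phosphate, unequal exposure could be mistaken for a disease effect.

Because the supporting evidence is narrow and published experience is inconsistent, we will first verify stable phosphate concentrations in spent medium from both groups.

Expression will be analyzed by donor, alongside matched induced cultures lacking supplemental phosphate. High marker levels will not be taken as proof of good mineralization.

For mineral quality, layers washed and fixed using Tris-buffered saline will be scraped into 1 M HCl, extracted (48 hours, 37 °C) and centrifuged. The o-cresolphthalein complexone and malachite green assays will provide calcium and phosphate, respectively. We will present both quantities and molar Ca:P. Samples falling well beneath 1.63 will be flagged as probable nonspecific precipitation, regardless of staining or infrared appearance. Phase assignments will require X-ray diffraction.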